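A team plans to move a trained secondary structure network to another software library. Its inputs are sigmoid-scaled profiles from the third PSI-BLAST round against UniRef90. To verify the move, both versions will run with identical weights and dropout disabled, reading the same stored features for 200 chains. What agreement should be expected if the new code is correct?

Model answer. Random variation between runs is no obstacle, since the weights are fixed and dropout is off. The inputs do, however, use a far-reaching search to describe a single protein, which probably mixes in misleading detail from distant relatives. Third-round profiles can thus predict less accurately than raw log-odds stacked from rounds 1 and 2. Labs report conflicting results, so anyone choosing features for accuracy should check on validation data.

For that effect to create a disagreement, though, the two versions would need different profiles. These read the same files, so any error caused by the features will appear in both. Expect matching probabilities apart from rounding, with labels differing only at near ties. The team should keep its third-round files, run both versions, and compare the outputs residue by residue.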